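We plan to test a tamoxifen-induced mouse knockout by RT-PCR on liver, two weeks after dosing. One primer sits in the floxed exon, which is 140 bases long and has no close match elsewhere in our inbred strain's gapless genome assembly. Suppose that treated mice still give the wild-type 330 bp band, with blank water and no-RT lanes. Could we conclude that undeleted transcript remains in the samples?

You would be inferring identity from size, which fails when a related molecule measures the same. In beer from infected malt, for instance, an isomer of coumaroylserotonin shares its mass and is easily given its name. The RT-PCR equivalent is a transcribed retrocopy, a spliced message reinserted in the genome. Such copies give normal-sized bands in true mouse Rap1a knockouts.

For that to happen, however, a second locus must contain both primer sites. Your exon occurs only once in a complete assembly of the very strain you use, so no copy is available to supply it.

Yes, then, take the ordinary reading. Some transcript still contains the exon, perhaps from cells that escaped recombination. Report that loss of the transcript is incomplete in whole liver at two weeks.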